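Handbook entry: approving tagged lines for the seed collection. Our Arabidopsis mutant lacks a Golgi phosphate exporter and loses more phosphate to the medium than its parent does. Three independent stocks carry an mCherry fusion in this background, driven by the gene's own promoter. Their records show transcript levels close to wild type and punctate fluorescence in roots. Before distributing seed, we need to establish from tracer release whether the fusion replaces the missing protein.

Release assays can mislead when a Golgi transporter is strongly overproduced. A small amount can reach the cell surface and probably exports solute there, making a functional fusion resemble the mutant. These stocks use the gene's own promoter and have normal transcript levels, so run the ordinary complementation test and take its answer at face value.

1. Grow all three stocks beside wild type and the mutant, with replicate pools of seedlings. Shared conditions matter because age and phosphate supply affect phosphate handling.
2. Load intact seedlings with radiophosphate for about two hours. This labels the internal phosphate whose release you will follow.
3. Wash in ice-cold medium. This removes adhering tracer while slowing loss from the cells.
4. Transfer to medium containing unlabeled phosphate at the growth temperature, and sample at fixed times. The unlabeled phosphate limits recapture of released tracer.
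5. Count the medium and the tissue, allowing for samples withdrawn. Divide medium counts by the sum of medium and tissue counts, so that pools taking up different amounts can be compared.
6. Measure sulfate release in parallel seedlings. Similar values across genotypes argue against general leakiness or handling damage.
7. Confirm that the mutant releases a larger fraction of its phosphate than wild type. Without that separation, the run cannot reveal rescue.
8. Compare each stock with both controls. Wild-type efflux shows complementation, an intermediate value suggests partial rescue, and mutant-like efflux means that complementation has failed. Agreement among stocks makes an insertion-site effect unlikely.

Approve the stocks that restore normal release. If all three behave like the mutant, recheck the construct and consider moving the tag. There is no reason here to search for export caused by surplus protein.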